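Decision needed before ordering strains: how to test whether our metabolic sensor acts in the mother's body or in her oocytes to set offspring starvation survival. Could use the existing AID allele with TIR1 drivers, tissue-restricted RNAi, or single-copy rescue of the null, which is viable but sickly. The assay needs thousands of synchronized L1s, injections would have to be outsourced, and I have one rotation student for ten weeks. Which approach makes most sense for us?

Use the AID allele, with eft-3p::TIR1 for soma and sun-1p or mex-5p::TIR1 for germline. It needs only crosses, scales to bulk plates, and lets mothers develop normally.

Allow three weeks for crosses, two for validation and five for three replicates. Treat with 1 mM auxin from L4, bleach, and hatch without auxin. Include untreated and TIR1-only plus auxin controls.

Check depletion in both compartments against tagged animals lacking TIR1, since eft-3p can also deplete germline protein and make an oocyte effect look somatic. This varies between labs, so measure it under your conditions. Call a hit somatic only if oocyte protein is preserved, and confirm it with a tissue-specific driver, ordering ges-1p now. Also check that the sensor returns in L1s, because carryover could mimic a maternal effect.

If degradation is poor, fall back on tissue-restricted RNAi, though it can be inherited by offspring. Save rescue for a later sufficiency test, as outsourced injections would consume much of the rotation.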